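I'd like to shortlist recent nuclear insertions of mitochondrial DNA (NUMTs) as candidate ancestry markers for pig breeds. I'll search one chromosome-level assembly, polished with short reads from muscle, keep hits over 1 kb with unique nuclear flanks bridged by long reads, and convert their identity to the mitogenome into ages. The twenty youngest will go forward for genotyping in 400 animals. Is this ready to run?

Most people would worry about stray mitochondrial contigs posing as insertions, but your bridged flanks exclude those.

I'm less comfortable that you will rank loci on consensus bases, when the reads also contain a far more plentiful sequence that resembles them. Software that pools similar reads can let the plentiful version outvote the scarce one, leaving a locus in the right place with the wrong contents.

Here each NUMT is the scarce version, and muscle supplies mitochondrial reads in abundance. Any substitution would move the NUMT towards the modern mitogenome, so picking the youngest would favour the affected loci. You could genotype 400 animals for an ancient insertion that they all carry.

This does appear to happen in pig assemblies. An old NUMT of about 90% identity can read as 98%, which makes it roughly five times too young. Overwriting during assembly or polishing is the probable explanation, though it hasn't been demonstrated, and most loci are unaffected.

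Before ordering primers, find each candidate by its flanks in several independent assemblies of pigs and their relatives. Align every copy to the same mitogenome, concatenated twice, and compare the identities, since presence alone won't expose the problem. If your copy stands several points above the rest, rebuild it from raw long reads anchored in the flanks and rank it again. Shortlist the loci whose high identity is corroborated and whose site is empty in close relatives.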